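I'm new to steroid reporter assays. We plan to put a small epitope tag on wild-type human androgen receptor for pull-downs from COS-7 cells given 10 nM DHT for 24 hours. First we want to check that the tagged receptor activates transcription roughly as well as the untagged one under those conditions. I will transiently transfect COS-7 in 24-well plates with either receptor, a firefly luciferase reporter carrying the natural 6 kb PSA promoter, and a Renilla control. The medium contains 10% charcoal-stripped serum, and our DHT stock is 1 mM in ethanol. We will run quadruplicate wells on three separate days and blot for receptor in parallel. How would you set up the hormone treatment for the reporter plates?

The comparison only needs to show whether the tag impairs the receptor under the pull-down conditions, so 10 nM DHT for 24 hours is the relevant treatment. That dose should be near saturation and could hide a modest change in sensitivity, but such a change would matter little for these pull-downs.

The stock brings ethanol with it. A 100,000-fold dilution leaves only 0.001 percent, which is very unlikely to affect the cells and is easy to match. DHT can stick to plastic in dilute aqueous solution, but fresh dilutions in medium containing serum should limit that loss. Serum also binds some hormone, and the cells may metabolise some, yet both receptors face the same exposure.

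Charcoal stripping removes other small molecules along with steroids, again equally for both constructs, and untreated baselines should reveal troublesome residual activity. Phenol red is mainly a concern for oestrogen receptors. The long PSA promoter may respond modestly in kidney-derived cells, but it includes the androgen-responsive enhancer. The Renilla plasmid has a promoter of its own that could respond to activated receptor, which would distort the ratios, although this would show in readings already being collected.

I would keep the cells in stripped-serum medium and treat about 24 hours after transfection. On each day, I would add 2 µl of stock to 2 ml of that medium to make 1 µM, then dilute it a hundredfold to make one batch at 10 nM. Ethanol taken through the same dilutions provides the vehicle medium. Each receptor gets four DHT wells and four vehicle wells, with the medium replaced by 0.5 ml per well and lysis 24 hours later. I would compare induced activity and fold induction alongside the planned blot, treating the three days as the replicates. My one extra check would be to inspect raw Renilla counts for a consistent hormone effect before normalising. I am confident that this simple design will reveal any loss of activity large enough to matter.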